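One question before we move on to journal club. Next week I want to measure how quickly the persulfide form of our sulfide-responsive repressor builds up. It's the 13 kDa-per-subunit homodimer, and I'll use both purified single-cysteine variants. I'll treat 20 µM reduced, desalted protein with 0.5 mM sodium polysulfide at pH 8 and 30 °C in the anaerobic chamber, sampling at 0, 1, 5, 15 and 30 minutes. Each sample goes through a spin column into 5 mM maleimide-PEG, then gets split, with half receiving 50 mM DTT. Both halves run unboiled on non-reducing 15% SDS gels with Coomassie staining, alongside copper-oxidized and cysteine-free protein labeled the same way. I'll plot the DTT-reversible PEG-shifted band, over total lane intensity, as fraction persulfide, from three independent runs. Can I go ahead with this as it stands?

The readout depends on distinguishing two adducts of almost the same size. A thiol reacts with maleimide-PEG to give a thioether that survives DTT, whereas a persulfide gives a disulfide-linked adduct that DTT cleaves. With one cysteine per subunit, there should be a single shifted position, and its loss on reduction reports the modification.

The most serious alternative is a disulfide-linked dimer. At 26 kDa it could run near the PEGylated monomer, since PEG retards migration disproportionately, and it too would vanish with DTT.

The copper-oxidized control and the zero-minute sample will show whether those positions overlap. Copper makes an ordinary disulfide, however, whereas polysulfide could join subunits through a longer sulfur chain. The control cannot show that such a bridge survives labeling, and every planned lane has been through that step.

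Inspection of the design reveals only this gap. What happens in it was observed experimentally and could not be predicted. A polysulfide-treated single-cysteine variant can be entirely covalent dimer, yet emerge from maleimide-PEG as a PEGylated monomer that loses its label with DTT. Ordinary disulfide dimers survive, so the copper control looks reassuring throughout. The evidence is narrow, but the error could be the whole signal.

The experiment should not go ahead unchanged. At every time point, for both variants, take an aliquot after the spin column and run it unboiled with neither maleimide-PEG nor DTT. About 10 µL supplies 2.6 µg, enough for Coomassie. Measure dimer as a fraction of dimer plus monomer in that lane. If the protein is monomeric, the reversible shift supports a persulfide or longer chain. If it contains dimer that disappears on labeling, plot crosslinking separately and describe the shifted fraction as a DTT-reversible adduct.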